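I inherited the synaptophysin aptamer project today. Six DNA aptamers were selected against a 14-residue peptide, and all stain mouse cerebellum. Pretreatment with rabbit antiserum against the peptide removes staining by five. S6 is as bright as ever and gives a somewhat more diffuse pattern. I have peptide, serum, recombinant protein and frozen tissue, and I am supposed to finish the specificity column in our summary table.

My first impulse is to write "off-target", but that assumes the antibodies cover the whole peptide. Seven or eight residues can make an epitope, so there is room for two. The rabbit may have responded to only one, whereas aptamer selection ignores immunogenicity. More serum would not supply antibodies that were never made.

What I most need to know is whether S6 can bind peptide that these antibodies are already holding. I will capture them on protein A beads, wash, and split the batch. Half gets 3 µM peptide for an hour and half gets buffer. Three washes should leave only antibody-bound peptide. Both halves then get 1 µM S6 for an hour. In parallel I will run a blocked aptamer as my negative control, and pre-immune beads to catch sticky peptide.

After three more washes, I will elute with 0.15 M NaOH, neutralise with equimolar HCl, and quantify replicates by qPCR against a standard curve. Enrichment is copies with peptide divided by copies without. I have no fixed cutoff, so I am looking for S6 to rise clearly while the blocked aptamer stays near background.

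That would still leave the tissue signal unexplained. I will premix 250 nM S6 with a 50-fold molar excess of recombinant synaptophysin and keep them together during staining. The signal should drop. An aptamer against an unrelated protein should be unaffected, or I may just be mopping up DNA. I will also blot an S6 pull-down from homogenate with a synaptophysin antibody.

The diffuse pattern decides nothing, since fixation and compartment affect epitope exposure. I will see whether heat retrieval makes the patterns converge.

For now I will enter "unresolved". Agreement would change that to "consistent with an epitope the antiserum leaves uncovered", while failure with sound controls would favour off-target binding. None of this maps the site or excludes additional targets, so I will ask about knockout tissue too.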